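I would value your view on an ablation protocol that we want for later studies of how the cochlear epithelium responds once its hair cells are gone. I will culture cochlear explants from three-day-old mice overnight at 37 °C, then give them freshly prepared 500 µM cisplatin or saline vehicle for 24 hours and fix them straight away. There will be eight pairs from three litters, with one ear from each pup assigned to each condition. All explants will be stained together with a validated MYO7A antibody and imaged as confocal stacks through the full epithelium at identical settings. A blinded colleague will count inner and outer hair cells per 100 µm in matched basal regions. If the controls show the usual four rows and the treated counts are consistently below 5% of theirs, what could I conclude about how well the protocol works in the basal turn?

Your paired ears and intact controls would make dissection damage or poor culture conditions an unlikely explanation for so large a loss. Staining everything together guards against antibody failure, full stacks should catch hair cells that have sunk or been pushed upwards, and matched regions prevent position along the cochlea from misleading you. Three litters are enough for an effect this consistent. All of those safeguards, though, leave you counting a protein, and a cell that had lost it would be scored as gone. Could that empty all four rows? The design cannot say, but it has been found experimentally that it can. A day in 500 µM cisplatin can almost abolish MYO7A staining while leaving most hair cells in place, probably by inhibiting protein synthesis. Actual hair cell loss tends to be greater at lower doses, whereas this one can kill the supporting cells beneath them. That knowledge covers only short-term neonatal cultures, so it does not promise lasting survival.

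You could conclude that MYO7A staining had disappeared, but you would not have demonstrated ablation, and I would expect many hair cells to remain. Label these explants with phalloidin and a nuclear stain, and count bundles or cuticular plates with intact nuclei beneath them, using side views to separate the cell layers. Keep some parallel explants for 24 hours without drug as well. If the structural counts stay near control values and MYO7A comes back, the treatment has only hidden the cells, and you will need a different ablation.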